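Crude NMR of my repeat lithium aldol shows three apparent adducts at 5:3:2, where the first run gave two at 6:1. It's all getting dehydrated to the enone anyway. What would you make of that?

I'd suspect your enolate or aldolate equilibrated, through warming, a slow quench or too little base. Dehydration may not erase that, because syn and anti adducts can give different E/Z ratios.

Identify the third component, too. With a chiral partner it could be another diastereomer, but otherwise suspect a regioisomer or self-aldol product, which won't give your enone. COSY and LCMS should distinguish them.

Dehydrate 10 mg and compare the crude NMR and yield with the first run's. If they match, carry on, and if not, separate the adducts first. Next time, titrate the base, add the ketone slowly, and stay below −70 °C internally through the quench.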